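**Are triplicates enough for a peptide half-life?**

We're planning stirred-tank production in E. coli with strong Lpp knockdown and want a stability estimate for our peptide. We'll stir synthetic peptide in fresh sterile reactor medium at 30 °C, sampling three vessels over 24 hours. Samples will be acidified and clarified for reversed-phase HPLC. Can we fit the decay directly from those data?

**Best answer**

Any fading signal raises the question of whether the target has become inaccessible, since sealing something away mimics losing it. In tadpole tails, RNA staining of the notochord weakens when healing shuts reagents out.

In strongly depleted tank cultures, acid treatment and HPLC can likewise miss most peptide, probably inside outer membrane vesicles, so those samples need an SDS Tricine gel.

However, vesicles have to come from cells, and your vessels contain only fresh medium and synthetic peptide. Nothing is there to enclose it. Run your triplicates by HPLC with ordinary calibration standards, fit each vessel separately, and report the mean half-life and its spread.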